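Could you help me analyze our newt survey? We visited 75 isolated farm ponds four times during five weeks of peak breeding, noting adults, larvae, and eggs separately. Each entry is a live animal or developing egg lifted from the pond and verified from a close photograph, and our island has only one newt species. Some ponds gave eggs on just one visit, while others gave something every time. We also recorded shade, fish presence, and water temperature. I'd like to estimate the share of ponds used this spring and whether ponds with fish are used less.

A standard single-season occupancy model will do. Combining kinds of evidence causes trouble when an empty site can yield a record, as when old droppings pass for fresh or a call carries across a boundary. Observations then need grading by certainty, and each sign needs its own true and false detection rates. Yours are all verified living specimens taken from the pond, with no similar species around. Even one developing egg establishes use this spring, so there is no reason to estimate false detections.

1. Build a table with 75 rows and four columns. Enter 1 if any life stage was found and 0 otherwise, leaving skipped visits missing.

2. Give each pond a state z ~ Bernoulli(ψ), with logit(ψ) = b0 + b1·fish + b2·shade. Here ψ is the probability that the pond is used.

3. Model each visit as y ~ Bernoulli(z·p), where p is the chance of finding newts in a used pond. Let logit(p) depend on date or temperature, since activity and available life stages change through spring. This step matters most, because the raw share of positive ponds omits those where you missed the newts.

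4. Fit the model by maximum likelihood, for example with occu in the R package unmarked. Check convergence, and assess fit with a parametric bootstrap of the detection histories.

5. Calculate 1−∏(1−p) across the four visits. This is the chance of finding newts at least once in a used pond. If it is low, expect wide intervals and plan more visits next year.

6. Report mean ψ and the fish coefficient with confidence intervals. Try fish as a detection covariate too, in case newts hide more where fish live.

The model assumes that each pond's status held throughout the five weeks, so check your notes for any that dried out.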